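Amplitude norms in calcium imaging are meant to show whether neurons respond normally. A newer, faster indicator, however, can give much smaller peaks, because brief flashes fall between frames and probably also because less signal accumulates. Under the old norms, healthy animals look impaired. A benchmark partly describes the tool that produced it, and expects too much from a tool that yields less.

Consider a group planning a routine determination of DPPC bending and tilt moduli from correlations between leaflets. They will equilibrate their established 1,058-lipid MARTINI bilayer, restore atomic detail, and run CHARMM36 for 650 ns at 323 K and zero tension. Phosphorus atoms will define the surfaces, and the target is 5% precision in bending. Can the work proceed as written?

The force field corresponds to the indicator, and the accepted box size to the norm. That size reflects how far along the spectrum the leaflets undulate in unison, a limit called the decoupling wavevector, qd. Only wavevectors below 0.9qd should be fitted. Experience with MARTINI promises five distinct magnitudes in this box, whereas CHARMM36 allows three. With three adjustable parameters, the curve could look perfect while leaving nothing over to test it. Unlike an imaging norm, this cannot be repaired during analysis, because the box fixes which waves exist.

The plan needs a larger bilayer. DPPC leaflets decouple at 0.82 nm⁻¹ in CHARMM36, about 25% below MARTINI's 1.1, and the required lipid count scales as 1/qd². The group should regard 1,500 lipids as the floor and use at least 1,800 for their target. They should fit qd jointly with the two moduli, verify that four or more magnitudes remain, and sample well beyond 650 ns.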